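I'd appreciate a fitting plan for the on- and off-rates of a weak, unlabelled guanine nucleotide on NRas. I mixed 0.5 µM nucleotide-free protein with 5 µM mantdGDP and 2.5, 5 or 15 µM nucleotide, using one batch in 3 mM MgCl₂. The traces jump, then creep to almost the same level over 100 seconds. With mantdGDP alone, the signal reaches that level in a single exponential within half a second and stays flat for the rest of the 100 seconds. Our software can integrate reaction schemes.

The ordinary two-reaction competition model suits your data. It becomes misleading when some of the protein converts slowly from a state that cannot bind, because that conversion gets counted as competitor release. Such protein would also creep upward with probe alone. Yours finishes within half a second and stays flat despite having spare probe available, so you can assign the creep to probe replacing your nucleotide.

1. Enter these reactions, where R is NRas, M is mantdGDP and C is your nucleotide.

   ```
   R + M <-> RM   kon,M, koff,M
   R + C <-> RC   kon,C, koff,C
   ```

2. Use the concentrations after mixing. Start all the protein as R and both complexes at zero.

3. Define the signal as offset + scale × [RM].

4. Hold koff,M near 10⁻⁴ s⁻¹, because the probe leaves too slowly for these recordings to measure. Start both on-rates at 5 µM⁻¹ s⁻¹, and use the observed rate of the creep as a first guess for koff,C. The fitted value will usually be higher, since some of the freed protein rebinds your nucleotide before it captures probe.

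5. Fit all four traces at once with shared constants. The probe-only trace sets kon,M. The way the amplitude divides between jump and creep at each concentration constrains kon,C, and the pace of the creep constrains koff,C.

6. Inspect the residuals of every trace, and repeat the fit from different starting values to see that it returns to the same answer. The model should also reproduce your nearly unchanged plateau, which is expected of a weak competitor.

7. Report both rates with their uncertainties, along with Kd = koff,C/kon,C, the temperature and the Mg²⁺ concentration.

You can do all of this with the traces you already have.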